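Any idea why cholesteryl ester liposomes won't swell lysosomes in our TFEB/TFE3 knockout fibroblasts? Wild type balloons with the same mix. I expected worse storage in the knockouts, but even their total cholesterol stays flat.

My best bet is that the knockouts take up less liposome. A hydrolysis or export block should still raise total cholesterol, and TFEB/TFE3 loss can reduce uptake even in fed cells. That may not hold in every line, so test yours. First check that your assay includes cholesterol esterase, or stored ester will be invisible.

Give both lines liposomes carrying a nonexchangeable fluorescent lipid for two hours, with a 4 °C binding control, then chase and stain for LAMP1. Check pinocytosis alongside with a short dextran pulse. Little internal signal means poor uptake, while signal outside LAMP1 compartments means stalled delivery. Normal delivery would suggest that the cells clear the load or need TFEB/TFE3 to expand their lysosomes.

If uptake is low, adjust doses to match early internal load per milligram of protein before comparing storage, or try LDL with lalistat after overnight lipoprotein starvation. Rescue with TFEB or TFE3 would exclude a clonal quirk, but may restore swelling simply by restoring uptake.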